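After 14 days of unilateral ureteral obstruction in mice, mitochondria isolated from the cortex of the opposite, unobstructed kidney are impaired too. With succinate as the substrate, expect both their ADP-stimulated respiration and their depolarization in response to ADP to be about half those of sham-operated animals. The contralateral kidney, often used as the internal control, is therefore misleading, because comparing sides cancels any shared change:

Obstructed − contralateral = (obstructed − sham) − (contralateral − sham).

Most endpoints still separate the sides, but a shared deficit shrinks the apparent effect and sometimes hides it. On limited evidence, starting absorbance in the mitochondrial swelling assay is low enough on both sides that they are hard to tell apart. The distortion also runs the other way: mitochondrial glutathione peroxidase and cytosolic catalase activities rise only contralaterally, creating or inflating a difference.

The cause of the mitochondrial defect is unknown. Circulating signals might change the mitochondria in the animal, or the preparations might differ in how well they survive isolation. Either way, the contralateral kidney itself is altered. Its tissue sections show more tubular apoptosis, proliferation and lipid peroxidation than sham, so the warning applies to histology too.

Include time-matched shams, ideally sampling the matching side, and compare sham, contralateral and obstructed kidneys as three groups.

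Do this for every endpoint, because one normal result does not clear the kidney. Contralateral respiration on pyruvate plus malate, steady membrane potential and mitochondrial protein yield all look normal despite the other defects. Test respiration on succinate plus rotenone as well, since it reveals the deficit that pyruvate plus malate misses. In swelling assays, report absolute absorbance at 520 nm at equal protein concentration, including the value before adding calcium, because normalizing to the starting value erases the baseline gap.

The mitochondrial impairment holds for isolated cortical mitochondria from male BALB/c mice at day 14. It isn't established for other durations, other animals or mitochondrial function in intact tissue, so check against shams there too.

Comparing the two kidneys is valid if your question concerns only the difference between sides. Without shams, however, similar results cannot distinguish no effect from an effect on both. To estimate the effect of obstruction, use shams as the reference. Let the contralateral kidney stand in only where the confidence interval for its difference from sham excludes a meaningful change in your endpoint at your time point.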